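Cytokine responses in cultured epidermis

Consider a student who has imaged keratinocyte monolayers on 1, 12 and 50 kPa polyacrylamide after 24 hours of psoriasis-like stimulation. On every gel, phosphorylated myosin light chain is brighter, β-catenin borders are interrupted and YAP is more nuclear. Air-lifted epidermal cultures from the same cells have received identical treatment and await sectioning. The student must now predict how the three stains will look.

Two of the three changes should recur. Junctions will be disturbed and YAP will accumulate in nuclei, but myosin phosphorylation should decline. The first two are therefore no guide to the third. Agreement among gels shows only that the monolayer response tolerates changes in stiffness, since none of those cultures reproduces a layered, differentiated tissue.

Stain the sections directly for phospho-myosin, remove background, and normalize each model to its own untreated control. Anticipate ratios above one on gels and below one in epidermis. Replicate independently, as this pattern rests largely on one cell line.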